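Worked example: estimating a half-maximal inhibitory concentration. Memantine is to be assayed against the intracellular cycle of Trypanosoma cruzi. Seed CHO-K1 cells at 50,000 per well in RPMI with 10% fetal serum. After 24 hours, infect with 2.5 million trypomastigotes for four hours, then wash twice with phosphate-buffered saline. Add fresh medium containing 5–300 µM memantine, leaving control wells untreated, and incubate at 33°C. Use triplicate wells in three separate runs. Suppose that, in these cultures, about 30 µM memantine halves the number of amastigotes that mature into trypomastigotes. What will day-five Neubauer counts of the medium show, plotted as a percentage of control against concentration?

I start with what reaches the counting chamber. The washes remove most of the inoculum, so the trypomastigotes swimming in the medium on day five are mainly those that matured inside cells and broke out. Memantine goes in after invasion, so all wells begin with about the same infection. If half as many amastigotes mature, I expect about half as many parasites to be released.

Could the drug lower the count by killing the CHO cells instead? Memantine is a lipophilic amine that accumulates in acidic compartments, and it can injure cells at high concentrations. To shift the midpoint appreciably, though, it would have to remove a substantial share of the host cells near 30 µM. I would expect serious toxicity in a hardy line in 10% serum only at roughly hundreds of micromolar. That could deepen the bottom of the curve, where counts are already low, but should barely move its middle. A viability assay on uninfected cells under the same conditions would put a number on selectivity.

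I also wonder about leftover inoculum, since 50 parasites per seeded cell is a heavy dose. Survivors would add a floor to every well, but they would need to rival the new brood to distort the curve. After two washes and five days, during which stragglers invade, transform or die, they should be a small fraction of the release from a heavily infected culture.

So I expect a falling dose-response curve, roughly sigmoidal on a logarithmic concentration axis. Counts should be near or somewhat below control at 5 µM, pass through 50% at about 30 µM, and reach a small fraction of control by 300 µM. Counting motile trypomastigotes and fitting the curve should give an IC50 of about 30 µM.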